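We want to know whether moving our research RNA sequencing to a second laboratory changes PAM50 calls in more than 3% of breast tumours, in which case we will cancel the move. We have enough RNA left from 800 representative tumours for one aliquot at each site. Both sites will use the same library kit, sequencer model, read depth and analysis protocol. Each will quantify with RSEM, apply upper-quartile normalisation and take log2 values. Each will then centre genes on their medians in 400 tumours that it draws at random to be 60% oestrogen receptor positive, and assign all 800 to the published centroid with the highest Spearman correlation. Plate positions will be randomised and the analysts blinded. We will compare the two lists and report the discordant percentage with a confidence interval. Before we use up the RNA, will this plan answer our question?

With 800 pairs, a discordance near 3% will have a 95% interval of roughly 1.2 percentage points either way. That will separate 1% from 5%, although a result close to your limit will remain ambiguous. Matching the kit, instrument and depth removes the obvious technical differences, and randomised plates and blinding take care of position and analyst bias. Ordinary library noise will flip a few calls, as it would on a repeat at home, so your figure will be somewhat conservative.

The centring step adds something avoidable. Because each site draws its own 400 tumours, the two will subtract different medians even if their sequencing results are identical. For two random halves of the same 800, each gene's medians will typically differ by around 0.06 of its standard deviation, somewhat less with your stratification. Fixing the oestrogen receptor proportion prevents a large shift, but it does not fix the mix of high and low proliferation tumours.

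Could so small an offset matter? PAM50 forces a call on every tumour, and many lie near a boundary, particularly between luminal A and luminal B. The proliferation genes move together, so their offsets will not simply average away. Shifting a boundary by a few hundredths of a standard deviation through a crowded region could plausibly reassign one or two tumours in a hundred. I cannot give the exact number without your data, but your whole allowance is only 24 tumours. You could cancel an acceptable move because of the draw, and your confidence interval would give no warning.

Calculating the medians from each site's own measurements is reasonable, provided you will also work that way after the move. It removes consistent gene-specific offsets just as routine analysis would.

So I would not run the plan quite as written. Draw one set of 400 tumours, 60% receptor positive, and have both sites centre on their own measurements of that same set. This costs no extra RNA, and you can then proceed.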